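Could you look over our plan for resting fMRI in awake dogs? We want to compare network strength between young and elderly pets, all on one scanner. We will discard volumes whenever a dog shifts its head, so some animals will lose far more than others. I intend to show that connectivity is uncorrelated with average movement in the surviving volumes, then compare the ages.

Test the discarded amount too, since your average ignores it. Human connectivity can track frame loss while passing on mean motion, and canine connectivity might. After denoising, correlate each connection across dogs with mean motion, volumes discarded and proportion kept, comparing each distribution with one from shuffled animals. Whether a dependence came from poorer estimates in restless dogs or a few odd animals, it could distort your age comparison. Drop corrupted scans, failed normalisations and kept proportions over three interquartile ranges below the first quartile. Repeat all three tests before comparing ages.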